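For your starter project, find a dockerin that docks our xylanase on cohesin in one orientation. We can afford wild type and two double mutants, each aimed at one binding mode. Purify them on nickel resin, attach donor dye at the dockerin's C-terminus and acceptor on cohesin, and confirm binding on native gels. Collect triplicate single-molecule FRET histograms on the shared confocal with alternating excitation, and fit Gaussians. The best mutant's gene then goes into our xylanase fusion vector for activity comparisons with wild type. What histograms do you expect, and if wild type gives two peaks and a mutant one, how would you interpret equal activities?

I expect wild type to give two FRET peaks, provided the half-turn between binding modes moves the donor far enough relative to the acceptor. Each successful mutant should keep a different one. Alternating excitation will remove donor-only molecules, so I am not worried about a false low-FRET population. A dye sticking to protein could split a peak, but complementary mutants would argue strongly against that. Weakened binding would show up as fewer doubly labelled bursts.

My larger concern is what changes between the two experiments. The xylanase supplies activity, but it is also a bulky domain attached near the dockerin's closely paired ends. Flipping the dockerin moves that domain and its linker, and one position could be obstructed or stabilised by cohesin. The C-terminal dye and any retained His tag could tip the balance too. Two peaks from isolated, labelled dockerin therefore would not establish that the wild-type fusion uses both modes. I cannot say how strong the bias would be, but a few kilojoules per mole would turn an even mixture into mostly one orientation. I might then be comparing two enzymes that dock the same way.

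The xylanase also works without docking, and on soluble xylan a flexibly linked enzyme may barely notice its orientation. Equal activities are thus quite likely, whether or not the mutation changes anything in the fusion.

Which measurement would describe the protein that actually goes into the activity assay? Labelling the fusions would account for the xylanase but leave the dye in place. If a mutation only weakens one mode and the dye weakens it further, that peak could vanish while the unlabelled enzyme still uses the mode often. Two wild-type peaks would not exclude this, since they show only that both modes survive the dye alone.

I will use the FRET screen to nominate a mutant, then measure orientation in the wild-type and mutant fusions without dyes. Single-molecule pulling from defined attachment points is a reasonable choice, because flipping the dockerin should change how force passes through the complex. I will trust it only if wild type gives two distinguishable classes of trace.

Until that shows the mutant has really lost a mode, I will report one detectable orientation for the labelled mutant only. Equal activities would be inconclusive, because both enzymes might be docking as much the same mixture.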